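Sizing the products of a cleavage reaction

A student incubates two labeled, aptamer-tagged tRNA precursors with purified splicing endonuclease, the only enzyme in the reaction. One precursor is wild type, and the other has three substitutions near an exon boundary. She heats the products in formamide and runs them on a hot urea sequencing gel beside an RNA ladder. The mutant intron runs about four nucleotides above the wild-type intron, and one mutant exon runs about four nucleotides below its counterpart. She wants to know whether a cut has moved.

Mobility is an unreliable guide to length when an intron has been sealed into a small circle. Such a molecule may retain structure in urea, and a few substitutions can slow it without any change at its junction. This reaction, however, contains no ligase. The released intron and both exons are linear, and short linear RNAs on a hot denaturing gel can be sized in the ordinary way.

Plot the logarithm of marker length against distance migrated, using the markers nearest each band, and interpolate the fragment sizes. Check that the intron and two exons add up to approximately the length of the precursor. Then compare each mutant fragment with its wild-type counterpart, which has the same end chemistry.

Here the intron gains what one exon loses. The student can reasonably conclude that the cut at that boundary has moved about four nucleotides into the exon. There is no circle junction to amplify. If she needs the exact bond that was cleaved, she can map the ends of the fragments.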